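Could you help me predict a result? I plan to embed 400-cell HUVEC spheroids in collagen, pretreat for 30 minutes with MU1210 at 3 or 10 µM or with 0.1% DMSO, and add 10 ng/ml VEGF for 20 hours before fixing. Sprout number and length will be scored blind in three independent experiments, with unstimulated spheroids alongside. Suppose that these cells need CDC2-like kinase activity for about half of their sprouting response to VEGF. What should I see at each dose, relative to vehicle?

The final sprout count depends first on MU1210 reaching its kinases. From the medium, it spreads into the collagen, so the doses should be calculated over gel plus medium. A small molecule diffuses roughly a millimetre in 30 minutes and should equilibrate over a few hours, whereas sprouts take most of the 20 hours to grow. Some compound will be lost to serum proteins and plastic, but MU1210 inhibits CLK1, CLK2 and CLK4 at nanomolar concentrations biochemically. Even allowing for these losses and ATP competition, 3 µM should give substantial inhibition and 10 µM should approach the maximum.

Inside the cells, splicing-factor phosphorylation falls quickly, and altered transcripts and proteins follow over hours. Some early sprouting may escape, leaving short sprouts that are still counted, so cumulative length should respond more clearly than number.

Cells could also be lost to death instead of entering sprouts, since prolonged splicing disruption can be toxic and 10 µM may reach related kinases such as HIPKs. To mimic the expected effect, however, this would have to disable a sizeable share of the cells within 20 hours. That is unlikely in largely non-dividing spheroids, and slowed proliferation matters little because these sprouts form mainly by migration. A live/dead stain on parallel spheroids at 10 µM would be a sufficient check.

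At scoring, the total includes basal sprouting, whereas the assumed halving applies only to the VEGF-induced increment. If vehicle plus VEGF is 100 and unstimulated spheroids score 20, full inhibition gives about 60.

Expect partial inhibition at both doses, with roughly 55 to 70% of the VEGF-induced response remaining at 3 µM and about 50% at 10 µM. With that illustrative baseline, raw cumulative length would be roughly 65 to 75% and 60% of vehicle, respectively. Sprouts should be fewer and shorter but still above unstimulated levels, and the two doses may be hard to distinguish.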